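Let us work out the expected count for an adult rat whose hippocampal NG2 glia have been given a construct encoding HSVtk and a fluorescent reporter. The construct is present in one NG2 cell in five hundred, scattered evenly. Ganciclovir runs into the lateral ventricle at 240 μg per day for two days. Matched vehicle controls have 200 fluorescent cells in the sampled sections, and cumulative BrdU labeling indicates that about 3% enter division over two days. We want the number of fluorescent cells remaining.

A carrier dies mainly if it replicates its DNA during exposure, so survivors are N ≈ N₀(1 − f), where f is the fraction dividing. When all NG2 glia carry HSVtk, deaths provoke replacement divisions that apparently push f above 0.99 within two days. Here, carriers are isolated, so each vacancy is filled by drug-insensitive neighbors and the chain stops. The resting value therefore applies, giving N ≈ 200 × 0.97 = 194. Outcomes with HSVtk are uneven across labs, so check this with reporter counts and BrdU during treatment.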